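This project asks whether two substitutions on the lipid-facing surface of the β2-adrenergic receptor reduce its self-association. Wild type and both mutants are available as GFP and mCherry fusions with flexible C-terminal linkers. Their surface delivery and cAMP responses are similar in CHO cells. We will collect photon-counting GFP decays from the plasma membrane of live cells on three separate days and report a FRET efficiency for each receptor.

Each day will include six receptor transfections, covering every variant with and without its matching acceptor, plus a non-interacting membrane control for crowding. A single wild-type reference is insufficient because a normally functioning mutant can have an altered donor baseline. An offset of a few tenths of a nanosecond can erase or mimic the expected quenching. Since the likelihood of such offsets has not been established, we will measure every baseline.

The first analysis will compare donor-only membrane lifetimes acquired under fixed settings. Any difference exceeding replicate scatter will prompt construct verification and an emission scan.

The primary outcome will be E(v) = 1 − τDA(v)/τD(v), where τDA and τD are the same-day, amplitude-weighted lifetimes of variant v with and without acceptor. Raw lifetimes will not be used to rank association, and negative efficiencies will trigger a review of the reference.

We will titrate donor-to-acceptor ratios from 1:1 to 1:40 at low surface density, comparing variants and the crowding control at matched measured expression. Reduced FRET can be compatible with continued dimerization, so conclusions will be checked by co-immunoprecipitation.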